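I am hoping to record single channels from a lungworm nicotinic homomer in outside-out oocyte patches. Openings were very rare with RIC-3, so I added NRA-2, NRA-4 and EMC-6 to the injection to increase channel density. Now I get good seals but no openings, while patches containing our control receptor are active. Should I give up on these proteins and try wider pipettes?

Accessory protein effects do not add up in oocytes, and individually useful helpers can suppress current when combined. Your empty patches therefore rule out none of the three. Before changing pipettes, inject receptor plus RIC-3 alone and with each helper separately, splitting even NRA-2 from NRA-4. Compare whole-oocyte acetylcholine currents on day three, since patches easily miss sparse channels. The best helper is hard to predict, so repeat the comparison in another batch. Patch the winning group, and move to a combination only if it gives more current than that single addition.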